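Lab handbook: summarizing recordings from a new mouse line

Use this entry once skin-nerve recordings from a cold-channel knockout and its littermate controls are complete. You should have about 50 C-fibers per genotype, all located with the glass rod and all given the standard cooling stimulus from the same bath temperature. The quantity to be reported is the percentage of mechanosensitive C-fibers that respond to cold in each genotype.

Rod sampling falls short when the goal is to establish the strength of all remaining cold responses, because it can skip scarce fibers that fire intensely. Such projects need an additional non-contact ice search from a warm baseline. Here the endpoint is prevalence among mechanosensitive fibers, for which the rod provides the right sample. Follow the standard procedure.

1. Include every well-isolated unit that was cooled, because nonresponders belong in the denominator.
2. Score both genotypes against one response criterion, preferably blind, so that scoring cannot create a difference.
3. Divide responders by units tested and multiply by 100. Each fiber counts once however hard it fires, so a rare, intense class has little influence.
4. Use this sample as it stands. Units located with cold are responders by selection and would inflate the figure.
5. Give confidence intervals that account for clustering by animal, since fibers from one mouse are not independent.
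6. Label the result as the percentage of mechanosensitive C-fibers responding to cold, because that is the population you sampled.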